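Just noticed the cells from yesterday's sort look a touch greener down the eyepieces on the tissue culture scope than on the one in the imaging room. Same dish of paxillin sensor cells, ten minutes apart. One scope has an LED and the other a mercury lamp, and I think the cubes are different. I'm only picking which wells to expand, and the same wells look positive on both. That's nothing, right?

Right, it's nothing. An LED and a mercury lamp excite the fluorophore differently, and different cubes pass different slices of its emission, so the same cells can easily look a touch greener on one scope. The same wells look positive on both, which is all you need, so go ahead and expand them. If you're also ranking wells by brightness, just do that on one scope.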